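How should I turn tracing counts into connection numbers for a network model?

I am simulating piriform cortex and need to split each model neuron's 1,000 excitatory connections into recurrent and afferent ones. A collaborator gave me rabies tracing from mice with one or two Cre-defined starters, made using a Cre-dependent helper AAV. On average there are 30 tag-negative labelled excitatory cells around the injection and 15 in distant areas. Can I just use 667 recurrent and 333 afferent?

That split probably overstates recurrence. Helpers leak some TVA without Cre, even in split-ATG designs, so rabies directly infects nearby cells that remain tag-negative. They can be as numerous as one starter's labelled local inputs, while distant areas stay clean.

Ask your collaborator for several no-Cre controls with the same batches, doses, coordinates, sampling and survival time, since labelling accumulates. Confirm that they lack distant cells, and count their local excitatory cells, B.

Your corrected ratio is R = (30 − mean B)/15, and the recurrent allocation is 1,000 × R/(1 + R). Bootstrap animals in both groups for a range. If R is zero or negative, these data do not establish a recurrent share.

Then calculate (L − Bmax)/D from each brain's local count L, distant count D and the highest control count Bmax. Keep brains at or below background in the analysis. Rerun your model across these values, using zero recurrence for negative ones, and trust only behaviour that persists.

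Without controls, treat 2:1 as an upper estimate of the labelling ratio. Even corrected, it reflects a possibly biased sample of connections.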